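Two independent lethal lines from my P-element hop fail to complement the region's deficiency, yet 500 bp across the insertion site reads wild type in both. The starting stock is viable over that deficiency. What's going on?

You're most likely reading the balancer. Since the lines are lethal, your DNA presumably came from heterozygotes, and a deletion that removes either primer site leaves only the balancer's wild-type copy to amplify. Both lines may be just the imprecise excisions you wanted.

Rebalance over a GFP balancer, pick nonfluorescent embryos or young larvae, and repeat the PCR with an unlinked amplicon as a DNA control. If only the 500 bp product disappears, walk outward with small amplicons every 1 to 2 kb, then amplify across the gap and sequence the junction. Check both sides, since these deletions often run in one direction and can reach an essential neighbor. If homozygotes die too early to sort, use qPCR on heterozygous adults to look for half dosage.

If true homozygotes still read wild type, look farther out. A line with a clean junction can carry an indel of a few bases 1 to 2 kb away, possibly from faulty repair. A gel won't show it, so sequence overlapping amplicons covering the whole gene and at least 2 kb on each side of the site, alongside the starting stock to exclude polymorphisms. The element may also have hopped locally and either stayed in a nearby essential sequence or damaged it on leaving. PCR for the P ends followed by inverse PCR will locate a retained element, while smaller deficiencies or whole-genome sequencing will locate other lesions.

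Meanwhile, cross the two lines to each other and to known lethals in the region to learn whether they hit the same gene.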